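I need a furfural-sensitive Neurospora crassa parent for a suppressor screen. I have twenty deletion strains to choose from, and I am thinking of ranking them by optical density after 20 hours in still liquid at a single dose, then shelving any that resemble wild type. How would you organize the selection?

Ranking by overnight density is customary, but it can shelve a useful parent, because mutants with clear furfural defects on agar can grow normally in wells. Give all twenty both assays at 0, 15, 30 and 60 mM. Record germination, lag and growth as distinct traits. On agar, measure extension over several days, dividing treated by untreated rates before comparing with wild type. I would provisionally blame any repeatable defect on the deletion, and would reconsider if restoring the gene failed to rescue it. Choose a parent whose defect is rescued.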